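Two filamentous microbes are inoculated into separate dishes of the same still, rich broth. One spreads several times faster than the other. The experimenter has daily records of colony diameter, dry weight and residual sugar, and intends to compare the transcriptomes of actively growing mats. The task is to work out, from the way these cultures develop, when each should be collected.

Set each harvest by the fraction of free amino acids remaining, f = spent concentration / uninoculated concentration, measured after removing hyphae and protein.

The reason follows from the nutrient budget. A dish of volume V and starting concentration C holds an amount VC. After net uptake U, f = 1 − U/(VC). Uptake accumulates over time and varies with species and inoculum, so colony size cannot fix f. In shallow broth, f can fall to a half with only a fifth of the surface covered.

Now consider the available records. Weight can rise after f approaches zero, possibly through internal reserves. Sugar is a separate pool and can outlast amino acids. Both can therefore look reassuring in a depleted culture.

Finally, expression depends on both species and f. Because each species responds to depletion differently, the effect does not subtract out, even when both are equally depleted.

Thus f must be both high and similar. Use a pilot to schedule harvests at about 0.5 or above, then assay every harvested dish. That threshold is provisional, and an earlier harvest can check it.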